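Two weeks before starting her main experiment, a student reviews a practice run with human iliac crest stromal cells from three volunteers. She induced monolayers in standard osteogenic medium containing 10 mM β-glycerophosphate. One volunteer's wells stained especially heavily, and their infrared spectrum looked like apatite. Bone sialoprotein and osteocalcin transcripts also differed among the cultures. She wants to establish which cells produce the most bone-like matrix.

**1. Did all three cultures receive the same treatment?**

They received the same precursor, but probably different amounts of free phosphate. Alkaline phosphatase does much of the releasing, and its expression can differ by tens of times between people. Release also speeds up as cultures mature, while medium changes wash the product away. Phosphate tends to raise osteocalcin and lower bone sialoprotein, so her transcript differences may partly reflect exposure. Using less precursor would only shrink the swings.

**2. How should she set up the main experiment?**

She should leave out β-glycerophosphate and add 3 mM sodium phosphate. She blends 0.3 M dibasic and monobasic solutions, roughly 4:1, to pH 7.4, sterile-filters the blend and dilutes it a hundredfold in low-glucose DMEM with 10% serum. Total phosphate is then about 4 mM. She adds dexamethasone to 100 nM, ascorbate-2-phosphate to 50 µM and HEPES to 20 mM. Making fresh medium each week, she feeds confluent layers on gelatin-coated plastic twice weekly for 28 days. Induced wells with no phosphate supplement provide her RNA reference.

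The gain is steadier exposure, with no proof of better mineral than 3 mM β-glycerophosphate gives. Support is narrow and other laboratories' findings are mixed, so she should verify stability by assaying used medium.

**3. Do heavy staining and an apatite-like spectrum identify the best matrix?**

No, because both can overlook nonspecific precipitation caused by excess phosphate. She should rinse and fix using Tris-buffered saline, avoiding phosphate buffers, and scrape each layer into 1 M hydrochloric acid. Following 48 hours at 37 °C and centrifugation, she assays calcium with o-cresolphthalein complexone and phosphate with malachite green. She reports both, along with moles of calcium per mole of phosphate. Bone gives about 1.63, whereas a value near 1 points to precipitation. Protein-bound ions also contribute, so phase identification requires X-ray diffraction.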